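A sheet of 293T cells holds only lightly to its culture vessel. When these cells are used to make a product over several days, a rinse at the start tends to leave yields lower and less consistent, probably in part because it loosens the sheet. An attachment can be good enough for undisturbed growth and still be too weak for handling. We ask users of our coating facility to keep this in mind with requests like the following.

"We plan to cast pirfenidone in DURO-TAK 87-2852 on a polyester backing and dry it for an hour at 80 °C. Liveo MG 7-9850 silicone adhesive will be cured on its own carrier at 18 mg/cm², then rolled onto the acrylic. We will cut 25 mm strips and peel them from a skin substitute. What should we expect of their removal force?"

Your strips contain a joint that is made by contact alone and later put under load. Such a joint can let go, leaving you measuring something other than what you assembled. Your silicone corresponds to the cell sheet, the acrylic to the vessel, and peeling to the rinse. Cured silicone bonds poorly to this matrix, probably releasing from it much as it does from skin. It can therefore stay on the test surface, and the force you credit to gentle removal may be that of the patch splitting.

A cell culturist can omit the rinse, but a patch has to be peeled, so you need a better bond. Coat the silicone as a liquid directly onto the matrix and cure it there. Confirm that residual solvent is below 1%, mix the parts 1:1, degas, and spread within 30 minutes. Keep your 18 mg/cm², since 10 mg/cm² is borderline, and heat at 80 °C for 20 minutes. Inspect the test surface for silicone before accepting any force reading.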